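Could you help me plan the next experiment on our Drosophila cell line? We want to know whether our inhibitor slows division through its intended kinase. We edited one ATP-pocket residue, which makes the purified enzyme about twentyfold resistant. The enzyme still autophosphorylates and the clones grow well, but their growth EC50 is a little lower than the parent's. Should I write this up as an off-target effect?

Such curves can arise when a weakened mutant leaves cells relying on a backup kinase that your drug also inhibits. Autophosphorylation can hide that weakness, so measure drug-free phosphorylation of a separate substrate per amount of enzyme. Then compare parent and clones using a selective inhibitor of the suspected backup, a backup-sparing target inhibitor that the mutant resists, and an unrelated drug. Hypersensitivity to only the first suggests compensation, leaving your drug's target unsettled. Evidence for this mechanism is limited, so check whether restoring full activity removes the hypersensitivity.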